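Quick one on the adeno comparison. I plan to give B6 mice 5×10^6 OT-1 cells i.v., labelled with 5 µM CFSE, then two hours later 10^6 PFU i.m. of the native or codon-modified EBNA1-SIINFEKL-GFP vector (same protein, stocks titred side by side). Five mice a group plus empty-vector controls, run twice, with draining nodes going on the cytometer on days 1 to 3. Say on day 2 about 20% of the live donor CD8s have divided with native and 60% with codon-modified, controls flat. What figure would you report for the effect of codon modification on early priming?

The thing I'd weigh first is the 5×10^6 OT-1 cells, which put the precursor frequency orders of magnitude above a mouse's own. Could that manufacture a difference between the vectors? Both groups receive the same cells, responding to the same peptide from the same protein at a matched vector dose, and the controls are flat. Crowding mainly makes T cells compete for antigen-bearing dendritic cells, which could lower the divided fractions, but gives no reason for one vector to come out ahead unless it supplies more or earlier antigen. Here the OT-1 cells are reporters of that presentation, and a large transfer gives you enough events to count in a node this early. I'd keep the dose.

Neither 20% nor 60% is at the floor or ceiling, so day 2 is a useful comparison point, with days 1 and 3 showing the kinetics. Use the mouse as the unit, include experiment as a blocking factor, and calculate the confidence interval from the ten animals per vector. Label the readout as the percentage of recovered donor cells that have divided, since each responding precursor contributes several daughters.

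I'd report that codon modification enhanced early priming, giving a threefold higher proportion of divided OT-1 cells in the draining node on day 2: 60% versus 20%, a difference of 40 percentage points.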